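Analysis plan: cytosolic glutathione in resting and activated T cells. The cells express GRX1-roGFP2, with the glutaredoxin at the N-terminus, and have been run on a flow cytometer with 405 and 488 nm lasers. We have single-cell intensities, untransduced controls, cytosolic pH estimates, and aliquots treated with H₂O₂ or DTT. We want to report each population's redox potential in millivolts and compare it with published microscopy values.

We will convert the signals using the midpoint of the fusion itself, provisionally −290 mV at pH 7.0. The customary −280 mV describes free roGFP2. Although a catalyst cannot move an equilibrium, attaching a domain changes the sensor protein and can make its midpoint more negative. Borrowing the free value would make both populations appear about 10 mV too oxidizing, however many cells we counted.

1. The size of this shift rests on limited evidence, so we will check it with purified free and fused proteins. Both will equilibrate side by side for 2–3 hours at 25 °C in degassed pH 7.0 buffers containing graded mixtures of reduced and oxidized DTT. Each buffer's potential in mV is −323 + 12.85 ln([oxidized DTT]/[reduced DTT]).
2. We will subtract background from each channel and calculate R, the 405/488 ratio. H₂O₂ and DTT controls will supply Rox, Rred and k, the oxidized intensity divided by the reduced intensity at 488 nm. These will be measured separately on the fluorimeter for proteins and on the cytometer for cells.
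3. The oxidized fraction will be OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].
4. We will fit each protein's midpoint, E°′, using E = E°′ + 12.85 ln[OxD/(1 − OxD)]. A reproducibly more negative midpoint for the fusion will be accepted, and our fitted value will replace the provisional one.
5. We will apply that equation, which holds at 25 °C, to cellular OxD and subtract 59.16 × (pH − 7) mV.
6. Populations outside roughly 10–90% oxidation will be flagged as unreliable. Those near the upper limit will be remeasured with GRX1-roGFP2-iL, using its own midpoint of about −243 mV.

The report will state the midpoint and pH used. The offset cancels between resting and activated cells, but we will check which construct and midpoint each publication used before comparing absolute values.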